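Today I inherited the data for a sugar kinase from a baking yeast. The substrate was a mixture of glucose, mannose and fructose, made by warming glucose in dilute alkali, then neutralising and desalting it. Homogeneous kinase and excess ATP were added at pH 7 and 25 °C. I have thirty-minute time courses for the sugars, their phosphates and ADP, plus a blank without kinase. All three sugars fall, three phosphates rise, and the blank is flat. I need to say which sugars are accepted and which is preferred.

Could one sugar be feeding another during the assay? That happens when a mixture is generated with an epimerase or isomerase and some activity survives the filter. The leftover enzyme keeps replacing whichever isomer is consumed, and a narrow specificity looks broad.

This mixture, though, was made with alkali. No enzyme was involved, and neutralising it stopped the chemistry. Interconversion is negligible over half an hour at pH 7 and room temperature. I have no reason to hunt for residual epimerase or add another cleanup, so I'll treat this as an ordinary competition experiment.

First, I'll convert peak areas into concentrations, using a separate calibration for each compound because detector responses differ.

Second, I'll calculate how much of each sugar has gone at every time point. The flat blank means that there is no background loss to subtract.

Third, I'll do the routine bookkeeping. Each sugar's loss should match the gain in its phosphate, and the total should match the ADP formed. Every sugar that disappears with a matching product counts as a substrate.

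Fourth, I'll work out the preference. For two substrates A and B competing for the same active site in an effectively irreversible reaction, the ratio of their kcat/Km values is ln([A]t/[A]0) divided by ln([B]t/[B]0). I'll plot the log fraction remaining for mannose, and then fructose, against that for glucose and take the slopes. Using fractions allows for their unequal starting amounts.

Fifth, I'll leave out points too close to the quantification limit, check that the plots are straight, and attach an uncertainty to each slope.

Provided the amounts balance, my report will name all three sugars as substrates and give their specificity constants relative to glucose. The existing data are enough for that.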